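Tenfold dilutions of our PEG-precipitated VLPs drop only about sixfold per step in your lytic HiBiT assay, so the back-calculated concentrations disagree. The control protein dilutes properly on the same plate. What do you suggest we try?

The likeliest cause is that the concentrated samples read low, because PEG and coprecipitated material suppress the signal or leave clumps that lyse poorly. Control protein in clean buffer wouldn't reveal either problem.

Run a threefold series starting at 1:100 in PBS with 0.1% BSA, changing tips at every step. Subtract the blank, and spike a known amount of control protein into a duplicate set of wells, enough to at least double the signal. Then use the pattern to choose the fix:

- Poor spike recovery at the concentrated end indicates interference. Dilute further, or clean up the VLPs by size exclusion or through a 20% sucrose cushion.
- Good recovery with continued nonlinearity suggests clumps or incomplete lysis. Resuspend thoroughly, treat with 0.5% Triton X-100 for 10 to 15 minutes before diluting, and match the detergent in the standards.
- Flattening only at the dilute end points to background or carryover. Keep readings at least tenfold above the blank and away from very bright wells.

Report the mean of two or three consecutive dilutions that agree within about 20%, lie within the standard curve, and give 80 to 120% spike recovery. If you never reach a plateau, assay the supernatant from before precipitation. If that dilutes properly, switch to pelleting or ultrafiltration for the preps you need to quantify.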